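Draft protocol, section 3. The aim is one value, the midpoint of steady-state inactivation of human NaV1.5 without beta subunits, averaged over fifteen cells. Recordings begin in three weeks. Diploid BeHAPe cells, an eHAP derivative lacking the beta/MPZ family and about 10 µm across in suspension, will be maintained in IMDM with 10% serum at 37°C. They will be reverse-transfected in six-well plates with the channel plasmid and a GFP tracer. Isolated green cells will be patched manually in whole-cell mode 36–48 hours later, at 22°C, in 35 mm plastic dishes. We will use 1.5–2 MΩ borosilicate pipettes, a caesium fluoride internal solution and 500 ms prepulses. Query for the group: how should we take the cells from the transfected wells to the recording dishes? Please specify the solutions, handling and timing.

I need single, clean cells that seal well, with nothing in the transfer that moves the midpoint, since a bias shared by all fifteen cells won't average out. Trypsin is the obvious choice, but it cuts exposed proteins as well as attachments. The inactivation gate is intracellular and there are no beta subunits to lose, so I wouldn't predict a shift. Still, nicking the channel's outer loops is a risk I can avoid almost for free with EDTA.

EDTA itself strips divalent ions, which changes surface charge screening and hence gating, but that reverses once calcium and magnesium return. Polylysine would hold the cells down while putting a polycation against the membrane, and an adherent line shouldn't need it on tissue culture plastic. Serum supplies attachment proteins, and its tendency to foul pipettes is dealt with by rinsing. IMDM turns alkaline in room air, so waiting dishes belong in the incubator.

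All of this protects the channel, but I also need the membrane to survive being separated into single cells. I'm assuming that an edited line tolerates ordinary handling, and nothing in the draft tests that. Nothing in it predicts trouble either. It took experiments on BeHAPe cells to find that fresh medium and pipetting shear make them bleb, sometimes preventing seals altogether. Conditioned medium and minimal shear reduce this, though the evidence is qualitative.

I would start the medium now. Grow a culture to confluence in IMDM with 10% serum, leave it another week, then filter the medium at 0.22 µm and store it at 4°C.

At 24 hours after transfection, lift the cells with Versene, an EDTA solution, then wash and resuspend them in conditioned medium. Pass them immediately through a 10 µm nylon mesh, which does most of the separating, and pipette only sparingly. Plate sparsely in conditioned medium across several uncoated 35 mm dishes and record 12 to 16 hours later. Rinse one dish at a time into bath solution and finish within about 30 minutes, which is how long they keep their shape.

One rehearsal before recordings begin will show whether the membranes are smooth and seal well.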